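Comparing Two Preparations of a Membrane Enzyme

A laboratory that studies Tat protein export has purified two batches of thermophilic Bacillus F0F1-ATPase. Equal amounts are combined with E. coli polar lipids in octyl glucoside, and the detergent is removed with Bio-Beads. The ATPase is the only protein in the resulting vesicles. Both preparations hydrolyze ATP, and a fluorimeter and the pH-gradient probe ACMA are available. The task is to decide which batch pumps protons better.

A conventional fluorescence quenching assay answers this question. Similar vesicles do need a supplement when they carry TatABC and are expected to import a protein, because reconstitution leaves them short of MPIase, a glycolipid that appears to recruit precursors. Here the measured cargo is the proton, and F0F1 pumps it in ordinary phospholipid bilayers. There is no reason to add the glycolipid.

Dilute equal quantities of vesicles into buffer containing potassium chloride, magnesium and ACMA. Include valinomycin so that a buildup of electrical potential does not restrain pumping. Record a steady baseline, add ATP, and follow the fall in fluorescence as the interior acidifies. Finish with a protonophore, which should reverse the quenching. Protein-free liposomes provide the blank.

Express each initial slope as a fraction of baseline fluorescence, subtract the blank, and compare the batches at matched amounts of incorporated enzyme. Repeat with independent reconstitutions, since leakiness and enzyme orientation vary. The batch that consistently quenches faster is the better pump under these conditions.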